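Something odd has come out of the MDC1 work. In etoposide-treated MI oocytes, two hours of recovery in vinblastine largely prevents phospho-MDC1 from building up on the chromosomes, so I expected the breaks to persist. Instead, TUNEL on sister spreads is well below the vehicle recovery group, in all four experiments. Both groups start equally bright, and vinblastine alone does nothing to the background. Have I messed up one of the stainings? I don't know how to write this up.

Probably not, given four consistent experiments. I'd consider these explanations in order:

1. Most likely, breaks persist but label poorly. Damaged mouse MI bivalents recovering in nocodazole become disorganised, probably restricting enzyme access, and vinblastine may act similarly. This needs both damage and recovery without microtubules, so your controls would miss it. Score your existing spreads for cruciform bivalents, and stain SMC3 and SMC4 axes. You can also compare both recovered groups after subsaturating DNase.
2. Vehicle oocytes progressed further, so check that both groups remain at MI.
3. There really are fewer breaks, perhaps because spindle forces make topoisomerase II lesions permanent. Monastrol, which reduces tension but keeps microtubules, would test this. Faster repair is unlikely, since microtubules bring MDC1 to chromosomes.

Next, run neutral comets on undamaged, freshly damaged and recovered oocytes, with and without vinblastine. Lysis removes the access problem, so persistent tails would indicate missed breaks. Meanwhile, show the four paired experiments and write that "vinblastine during recovery reduced both chromosomal phospho-MDC1 and TUNEL signal". Add that this probably reflects reduced labelling and establishes neither better nor worse repair.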